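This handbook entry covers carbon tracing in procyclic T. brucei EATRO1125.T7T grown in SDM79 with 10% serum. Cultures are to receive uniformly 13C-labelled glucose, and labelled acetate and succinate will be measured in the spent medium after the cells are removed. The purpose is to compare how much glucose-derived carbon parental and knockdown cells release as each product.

Carbon-13 misleads in these cells when the target is cellular fatty acids, where GC-MS can show no enrichment despite incorporation that 14C-acetate reveals. Here the targets are excreted acetate and succinate. They label clearly and are measured separately from cellular lipids, so the usual method applies.

1. Incubate equal numbers of parental and knockdown cells with 13C-glucose for the same time, so that their outputs are comparable.

2. Include an unlabelled culture to establish natural abundance, and cell-free medium to show what the medium itself contributes.

3. Sample at the start and end, removing the cells promptly so that metabolism does not continue in the sample.

4. Measure the concentration and labelling of both products against standards, because enrichment alone does not give an amount.

5. Correct for natural abundance, subtract starting values and normalise to time and cell number to obtain excretion rates.

Go ahead with carbon-13, and compare the lines by their rates of labelled acetate and succinate release.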